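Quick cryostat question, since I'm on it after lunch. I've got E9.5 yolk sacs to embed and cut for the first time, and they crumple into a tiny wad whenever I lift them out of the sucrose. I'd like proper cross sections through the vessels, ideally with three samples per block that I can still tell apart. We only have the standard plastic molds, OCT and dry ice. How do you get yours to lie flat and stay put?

Keep them supported in liquid, since surface tension crumples them as you lift.

- Transfer each with a cut plastic pipette into equal parts sucrose and OCT for 15 to 30 minutes, then into OCT. Slit the sac so it opens.
- Tease it flat in a thin layer of OCT under a dissecting scope, then chill on dry ice until just set.
- Add 1 to 2 mm of cold OCT and repeat for the other two, working quickly. Record the order, mark the bottom and freeze completely.
- Mount the block on its side and cut 10 to 12 micron sections at about minus 20°C, giving three separate strips in cross section.

Space the layers unevenly so you can identify them even if a section flips. If layering is fiddly, freeze them separately and join the blocks with OCT.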